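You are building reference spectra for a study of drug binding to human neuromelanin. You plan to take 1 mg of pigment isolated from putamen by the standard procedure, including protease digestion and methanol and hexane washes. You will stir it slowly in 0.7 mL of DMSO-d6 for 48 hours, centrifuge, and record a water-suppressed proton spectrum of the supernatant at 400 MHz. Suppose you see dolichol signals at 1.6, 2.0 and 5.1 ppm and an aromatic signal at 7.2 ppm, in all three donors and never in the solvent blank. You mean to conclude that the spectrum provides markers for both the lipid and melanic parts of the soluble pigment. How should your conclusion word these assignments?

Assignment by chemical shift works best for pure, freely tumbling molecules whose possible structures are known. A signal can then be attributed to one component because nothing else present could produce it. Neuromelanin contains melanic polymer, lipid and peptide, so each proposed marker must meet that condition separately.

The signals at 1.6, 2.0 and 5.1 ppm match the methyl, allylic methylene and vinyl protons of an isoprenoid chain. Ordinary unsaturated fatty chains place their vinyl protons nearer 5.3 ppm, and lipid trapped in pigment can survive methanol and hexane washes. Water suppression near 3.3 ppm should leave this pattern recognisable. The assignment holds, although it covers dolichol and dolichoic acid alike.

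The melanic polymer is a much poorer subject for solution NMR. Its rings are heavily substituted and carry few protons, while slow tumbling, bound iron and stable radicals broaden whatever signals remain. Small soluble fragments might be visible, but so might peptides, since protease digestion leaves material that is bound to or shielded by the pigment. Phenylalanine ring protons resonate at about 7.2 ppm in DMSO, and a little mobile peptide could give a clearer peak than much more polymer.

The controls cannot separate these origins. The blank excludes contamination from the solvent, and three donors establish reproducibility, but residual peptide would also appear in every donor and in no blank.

The spectrum also comes from a single 48-hour soak, the pellet's first contact with DMSO. That makes it another wash, able to remove compounds that methanol and hexane left behind. Need the aromatic signal belong to any part of neuromelanin, then? With so little pigment dissolving, a minor passenger could rival its signals. Fresh solvent on the same pellet would distinguish them, because the passenger should run out while pigment continues to dissolve.

The outcome is not something these data let one work out. Limited experimental evidence is what suggests that the 7.2 ppm peak usually washes out within a few rounds, leaving the dolichol pattern. That behaviour does not identify the compound.

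Word the conclusion as follows: "The extract provides dolichol-type lipid markers at 1.6, 2.0 and 5.1 ppm, but no melanic marker. The 7.2 ppm signal probably comes from loosely associated material." Check that reading by recording two or three successive re-extractions identically, and assign to the pigment only signals that persist.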